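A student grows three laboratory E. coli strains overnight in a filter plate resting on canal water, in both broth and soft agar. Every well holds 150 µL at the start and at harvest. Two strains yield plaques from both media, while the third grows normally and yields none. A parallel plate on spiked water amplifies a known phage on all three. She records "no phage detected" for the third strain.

Membrane-bottom wells can lose liquid despite touching a reservoir, which suppresses phage recovery.

**When does this make a negative misleading?**
It does so when wells shrink, typically under a loose lid. The remedy is to seal every rim with adhesive PCR film and repeat.

**Did that happen here?**
It did not. Her volumes were unchanged, and the control shows that the strain supports amplification.

**What should she do?**
She should keep her entry, which applies to this sample under these conditions, and purify the plaques from the other two strains.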